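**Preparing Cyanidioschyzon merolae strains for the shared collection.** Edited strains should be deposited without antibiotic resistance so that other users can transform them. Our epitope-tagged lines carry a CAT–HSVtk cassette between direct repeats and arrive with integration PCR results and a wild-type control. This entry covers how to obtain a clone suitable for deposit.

The genus matters here, because ganciclovir works in Galdieria yet barely inhibits CAT–HSVtk Cyanidiococcus.

1. Use 5-fluoro-2′-deoxyuridine in chloramphenicol-free MA, since this removal strategy also works in C. merolae.
2. Test twofold steps around 10 µg/mL, because that dose and the timings below come from Cyanidiococcus.
3. Choose a dose that spares wild type but kills most carriers by day 7, since dividing carriers swamp recombinants.
4. Keep incubating, as outgrowth takes about 21 days.
5. Verify clones by PCR and chloramphenicol sensitivity, because HSVtk mutants can also survive.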